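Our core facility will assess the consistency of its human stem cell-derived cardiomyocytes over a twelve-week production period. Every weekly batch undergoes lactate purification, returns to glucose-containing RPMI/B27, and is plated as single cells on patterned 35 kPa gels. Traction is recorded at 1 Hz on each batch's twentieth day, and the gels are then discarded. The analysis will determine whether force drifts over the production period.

A hasty report might blame any downward drift on glucose feeding. That problem arises when the same cells spend weeks on gels, where continued lactate tends to sustain them better. Here, every point represents fresh day 20 cells, so glucose medium remains adequate.

We will calculate each batch's geometric mean force, regress its logarithm on production week, and report the slope with its confidence interval. Since medium effects vary between laboratories, we will verify viability and pacing capture in each batch. Feeding will continue unchanged.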